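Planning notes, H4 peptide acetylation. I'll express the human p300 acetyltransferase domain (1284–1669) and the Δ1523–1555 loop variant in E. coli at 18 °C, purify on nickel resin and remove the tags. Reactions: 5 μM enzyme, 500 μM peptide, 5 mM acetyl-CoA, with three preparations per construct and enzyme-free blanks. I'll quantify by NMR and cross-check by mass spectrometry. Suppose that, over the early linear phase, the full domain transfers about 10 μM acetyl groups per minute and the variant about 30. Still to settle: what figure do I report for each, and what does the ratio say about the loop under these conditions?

I'll report about 2 acetyl groups transferred per enzyme per minute for the full domain and about 6 for the variant (0.033 and 0.10 per second). The threefold ratio says that the loop restrains H4 peptide acetylation under these conditions.

Each figure is the blank-corrected initial rate divided by 5 μM enzyme. I'll give the mean and standard deviation across the three preparations and call them apparent turnover rates, since one set of substrate concentrations doesn't establish kcat or Km.

Could removing 33 residues have damaged the fold, so that I'm measuring damage instead of loss of the loop? Damage would be expected to lower activity, and the variant is faster. If some of it were misfolded, its active molecules would be faster still, and I'd be understating the effect. The deleted stretch also lies in a flexible surface loop outside the folded catalytic core, so the interpretation stands.

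For the write-up: deleting residues 1523–1555 raises activity about threefold at 500 μM peptide and 5 mM acetyl-CoA, consistent with an autoinhibitory loop.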